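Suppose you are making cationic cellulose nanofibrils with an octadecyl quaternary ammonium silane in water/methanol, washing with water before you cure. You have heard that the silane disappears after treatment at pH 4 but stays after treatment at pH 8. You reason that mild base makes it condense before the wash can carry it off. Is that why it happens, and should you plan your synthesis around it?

Yes, plan around it. The effect is real in at least one type of nanofibril. Treatment at pH 4 leaves essentially nothing, and treatment at pH 8 gives positive fibrils whose silane stays through water and ethanol.

Your explanation is the likely one, but it has a rival. These fibrils are negative above roughly pH 4, so at pH 8 they might simply adsorb more of the positive silane. Notice also that surviving a wash doesn't demonstrate a covalent bond to cellulose. That remains to be shown.

Fortunately, both explanations send you to the same procedure. Bring the silane solution to pH 8, give it two hours of mixing at room temperature, and stir it with the fibrils for twenty-four hours. Then centrifuge, wash with water, freeze-dry, and cure at 110–150 °C for one to three hours. You will get some particles of around ten micrometres too.

With another silane, another fibril, or curing ahead of washing, you would compare small batches at both pH values, checking infrared bands and zeta potential after washing. For the process we have described, set the pH to 8.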